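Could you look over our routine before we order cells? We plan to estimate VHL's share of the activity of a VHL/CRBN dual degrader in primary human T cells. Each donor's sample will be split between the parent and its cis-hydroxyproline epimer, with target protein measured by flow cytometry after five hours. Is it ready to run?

Donor variation is the obvious concern, but splitting each sample handles that. What troubles me is removing one contributor while another can generate the same signal, which makes the missing one look minor. When two proteases trim the surface protein annexin A2 to similar lengths, blocking just one can barely change the blot.

Your epimer loses VHL but retains CRBN. Such epimers can equal or beat their parents despite substantial VHL involvement, probably through greater intracellular exposure. I can only suspect this in T cells, but you risk dismissing VHL wrongly.

First add the unchanged parent in control and VHL-knockout cells from each donor. If editing is impractical, pretreat with 20 µM VH298 and confirm blockade using a VHL-only degrader. Also compare the two compounds' CRBN engagement, live versus lysed. An epimer advantage confined to live cells would suggest higher exposure.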